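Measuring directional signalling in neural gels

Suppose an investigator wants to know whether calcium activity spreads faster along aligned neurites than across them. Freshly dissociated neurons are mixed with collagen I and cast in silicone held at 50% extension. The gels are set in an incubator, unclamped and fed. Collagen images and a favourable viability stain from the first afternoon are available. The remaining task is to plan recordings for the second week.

A stain taken hours after a set gel is compressed can miss the death of most of its neurons over the next three days. Rounded cells are vulnerable too. Weak signalling in these cultures could therefore reflect missing neurons, and the investigator should recast before recording.

The decisive change is to unclamp when fibrils are just appearing. The same strain then aligns the matrix and preserves survival, probably because the fluid lets fibrils turn without heavily loading the cells. Load ice-cold cell suspension in collagen into a dopamine-coated mould extended by 30–40%. Unclamp after roughly five minutes at room temperature, confirming this interval with labelled collagen, and then allow 30 minutes at 37 °C.

Qualify sister gels on day 3 or later by live/dead staining and metabolic assay against unstretched controls. Separately, average cos(2θ) for neurites at several depths, with θ measured from the perpendicular to the stretch. Values approaching one indicate strong alignment. Only then compare propagation speeds. Evidence for delayed death is qualitative and limited to embryonic hippocampal neurons at 50%, so other preparations need their own check.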